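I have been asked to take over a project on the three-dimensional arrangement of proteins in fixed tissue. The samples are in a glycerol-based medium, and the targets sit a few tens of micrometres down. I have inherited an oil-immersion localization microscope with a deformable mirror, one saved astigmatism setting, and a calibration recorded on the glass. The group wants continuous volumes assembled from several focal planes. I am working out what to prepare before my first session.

My first job is to build a table of astigmatism amplitudes that rise with depth while holding the calibration curve steady. I would like to trust the saved setting, since glycerol is close to oil in index. But the mirror leaves higher orders of spherical aberration behind, and those erode ellipticity. My volumes could come out as squashed layers.

Could I just recalibrate down there? No, because a shallower curve still turns the same width noise into larger z errors.

So I need simulated point spread functions at each working depth, with my numerical aperture and both refractive indices. I'll refocus each, take out only the modes this mirror handles, and sweep the astigmatism. Using my normal fitter, I'll pick the value whose wx − wy versus z curve best overlays the one from the glass. On the microscope, I'll measure depth, correct, then add that value.

I'll test it with stage steps, allowing for focal shift. Past about 50 µm, I expect background to limit correction and detection, and more astigmatism won't help with that.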